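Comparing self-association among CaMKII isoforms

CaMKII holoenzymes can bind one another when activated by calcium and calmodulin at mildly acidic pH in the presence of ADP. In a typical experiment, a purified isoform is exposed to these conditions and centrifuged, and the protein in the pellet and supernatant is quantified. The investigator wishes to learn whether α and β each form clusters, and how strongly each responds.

Centrifugal force largely determines the answer. A 16,000 × g spin collects α clusters but misses most β clusters, which are thought to be smaller or less compact. Success with α therefore does not validate the assay for β.

Begin by clearing the stock for 45 min at 100,000 × g and 4 °C. Incubate kinase (0.5 µM) with CaCl2 (2 mM), calmodulin (1 µM), ADP (1 mM) and MgCl2 (10 mM) in low-salt buffer, pH 6.4, for 5 min at room temperature. Controls contain EGTA at pH 7.4 and lack calcium, calmodulin and ADP. Sediment equal volumes for 30 min at 100,000 × g and 4 °C, with parallel reactions at 16,000 × g. Express each pellet as a fraction of pellet plus supernatant, and give the induced value, the control value and their ratio.

The control measures background from free holoenzymes. Expect β to exceed this background at high speed, though by less than α. The best force has not been established, so verify that controls remain largely soluble. If they do not, recheck the stock and spin more briefly.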